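How much can change before a test notices? I have been reading about a kinase that reduces the loading of defence proteins onto parasite vacuoles. Heavy interferon induction hides its effect, possibly by supplying too much target, and counting positive vacuoles overlooks those that have merely lost part of their coat.

Then there are male flies that carry a chromosome segment from another species. Their preference can shift, as hybrid females reveal, while they go on refusing that species' own females, probably because other deterrent cues suffice. Both tests return the same answer over a wide range of underlying states.

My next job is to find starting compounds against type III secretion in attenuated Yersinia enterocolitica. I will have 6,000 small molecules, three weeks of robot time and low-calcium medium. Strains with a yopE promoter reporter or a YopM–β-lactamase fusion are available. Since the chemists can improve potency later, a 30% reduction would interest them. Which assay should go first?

I need to see small losses, and one option watches only a knock-on effect, which leftover activity might sustain. A bright reporter well would be my positive vacuole, or my unmoved male. Indeed, feedback onto yop promoters seems to need secretion cut by some 70%, though few compounds support that figure. I could lose inhibitors in the 30–50% range at any cutoff.

Those other fields can soften the stimulus, but I have no evidence that this works here. What I can borrow is measuring the amount directly. All 6,000 will go against the YopM fusion at 50 µM for two hours at 37 °C, with supernatants read using nitrocefin. I'll set the cutoff from replicate noise, aiming for 30%, remove toxic compounds and β-lactamase inhibitors, and confirm the rest on gels.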